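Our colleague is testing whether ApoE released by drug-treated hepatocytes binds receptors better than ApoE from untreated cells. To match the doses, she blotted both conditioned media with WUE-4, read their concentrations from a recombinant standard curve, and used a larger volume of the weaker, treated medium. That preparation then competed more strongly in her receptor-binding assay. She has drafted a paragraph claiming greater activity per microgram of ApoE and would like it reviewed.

Matching doses against a standard curve assumes equal signal per microgram, which WUE-4 does not provide when sialylation differs. It under-reads sialylated ApoE even on a denaturing blot. If the drug increased sialylation, she added more ApoE than she intended, and that alone could explain the stronger competition.

She should remeasure both stocks. Equal aliquots receive broad-specificity neuraminidase or buffer for an hour at 37°C, followed by sample buffer. They belong on one gel with an enzyme-only lane, at loads that remain linear. Upper bands should merge downward, with no extra signal on further digestion.

For each stock, G is the summed digested signal divided by the summed mock signal. Her actual treated-to-control dose ratio was G(treated) / G(control). If that differs from one, she should repeat the binding assay with undigested medium, dosed according to the digested measurements.

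Little is known about which drugs alter ApoE sialylation, so these pairs must settle it for hers. Until then, the activity claim should wait.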